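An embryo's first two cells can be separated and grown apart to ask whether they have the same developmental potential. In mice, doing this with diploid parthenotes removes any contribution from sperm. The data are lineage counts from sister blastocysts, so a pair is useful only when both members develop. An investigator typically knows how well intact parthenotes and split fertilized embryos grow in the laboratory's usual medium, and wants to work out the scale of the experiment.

A quick estimate from those familiar rates could overstate the number of usable pairs many times over, and the shortfall might then be blamed on an inherent inability of parthenote halves to develop.

To see why, write the expected pair count from M oocytes as N = M × a × s × q × r. The factors are diploid 2-cell yield, pair survival at splitting, the chance of two blastocysts, and recovery through imaging. Borrowing q assumes that parthenogenesis and splitting do not interact. In KSOM(aa) they can: either is tolerated, yet together they may largely prevent usable development, even with s near one.

It follows that q must come from split parthenotes in the intended medium. Begin with a commercial single-step human IVF medium such as SAGE 1-Step, and compare at least one alternative, using about 25 pairs apiece from common activation batches. Score double blastocysts after 72 hours, take a lower confidence bound for q, and solve M = N/(a × s × q × r).

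This interaction is unexplained and rests on one laboratory's experience, so let the local measurement decide.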